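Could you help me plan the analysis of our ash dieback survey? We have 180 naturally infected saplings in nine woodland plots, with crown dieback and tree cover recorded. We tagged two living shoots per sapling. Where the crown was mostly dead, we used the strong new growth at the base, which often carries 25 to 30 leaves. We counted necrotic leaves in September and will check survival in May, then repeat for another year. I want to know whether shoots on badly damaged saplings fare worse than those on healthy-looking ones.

Separate that strong basal growth before comparing anything. Vigorous collar sprouts look vulnerable, with a susceptible host, many leaves and infected litter nearby, yet they can show much less necrosis and mortality than ordinary shoots. Yours are concentrated on the sickest saplings, so pooling could make those trees look healthy.

With a sprout fraction f, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality. If half the shoots in your worst crown class are sprouts and nearly all survive, you will see about half the ordinary rate.

1. Record each shoot's origin. Wherever possible, put future tags on the terminal shoots of two reachable branches.
2. Each September, count total leaves, necrotic leaves and leaf scars.
3. In May, score survival. Enter shoots killed by girdling below the annual growth as missing, because their own leaves may not have been responsible.
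4. Replace dead shoots with ordinary branch shoots and dead saplings with symptomatic ones, to prevent drift toward sprouts and tolerant trees.
5. Plot necrosis and mortality against leaf count and origin within plots and years. Start by classing shoots with more than 20 leaves as very vigorous, and check that boundary on your graphs. Analyse them separately, or exclude and report them if they are few.
6. For ordinary shoots, fit linked binomial models with tree and plot-by-year random effects. Model logit(necrosis probability) on crown status and tree cover, and logit(mortality probability) on both plus necrosis probability and defoliation.
7. Refit with the vigorous shoots to see how far the answer moves. If none of n sprouts dies, report an upper 95% limit of about 3/n, noting that clustering raises it.

Among ordinary shoots, expect similar necrosis across crown classes but roughly fourfold odds of death on trees with dieback. Do not apply that to sprouts. The evidence for their advantage is thin and establishes neither a mechanism nor lasting resistance, so let step 5 test it in your plots.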